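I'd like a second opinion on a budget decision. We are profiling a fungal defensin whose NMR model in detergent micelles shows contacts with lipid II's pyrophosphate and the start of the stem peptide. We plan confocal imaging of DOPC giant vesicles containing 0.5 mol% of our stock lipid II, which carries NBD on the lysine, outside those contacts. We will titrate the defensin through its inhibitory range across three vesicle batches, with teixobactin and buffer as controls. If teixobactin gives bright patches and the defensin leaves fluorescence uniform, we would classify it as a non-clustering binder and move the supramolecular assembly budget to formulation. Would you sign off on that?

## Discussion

What would uniform fluorescence show? It would show that the label hadn't gathered into patches large enough to resolve. Teixobactin confirms that the vesicles can report clustering, and three batches cover preparation differences. Neither shows that the defensin binds or assembles on this particular lipid.

Could NBD block binding? It sits outside the modeled contacts, so initial recognition may well survive. But what does the defensin do next? If it assembles, each bound molecule must pack against other defensins and their lipid II. That creates contacts a micelle model may never show, because detergent favors small, isolated complexes.

Could the lysine matter at that stage? I think it could. It is the third stem residue, right beside the known contacts. Attaching NBD removes its positive charge and adds a bulky group. The defensin might bind the labeled lipid yet fail to build on it. Teixobactin wouldn't expose this, since it grips the pyrophosphate and sugar and depends little on the stem. And all the lipid II in these vesicles carries the label.

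Are there other ways to miss assembly? Packing could quench NBD, or clusters could stay below optical resolution. Both would also leave the image looking fairly even. Concentration worries me less, given the titration, although inhibitory concentrations transfer only roughly to vesicles.

I wouldn't sign off on that decision rule. I don't know that this defensin clusters, but a false negative is plausible enough to matter for the budget. Before moving the money, I would compare unlabeled and NBD lipid II in supported bilayers by atomic force microscopy, which needs no dye and resolves small assemblies. I would also confirm binding to membranes containing the unlabeled lipid. If it binds there and still forms no assemblies, move the budget to formulation.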